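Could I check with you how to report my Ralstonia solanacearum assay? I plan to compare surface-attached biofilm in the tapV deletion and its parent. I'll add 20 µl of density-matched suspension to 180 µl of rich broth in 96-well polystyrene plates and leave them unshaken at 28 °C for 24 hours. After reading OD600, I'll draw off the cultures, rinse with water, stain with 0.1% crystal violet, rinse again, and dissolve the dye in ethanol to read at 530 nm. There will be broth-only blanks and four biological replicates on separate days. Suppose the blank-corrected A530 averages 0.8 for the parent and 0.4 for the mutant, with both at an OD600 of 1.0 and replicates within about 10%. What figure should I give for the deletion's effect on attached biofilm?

I start from the arithmetic: 0.4 divided by 0.8 is 0.5, and the blanks have already removed the dye held by the plastic and broth. What I need to decide is whether half the dye fairly represents half the attached material.

My first concern would be growth, since a mutant that grows poorly can leave less biofilm without any particular attachment defect. It would take something like a twofold shortfall to explain this result. Here the inocula are matched and both cultures reach an OD600 of 1.0, so there is no sign of that. Dividing by OD600 leaves the ratio unchanged.

Then I wonder about the readout. Crystal violet stains both cells and matrix, so it measures the total biomass that survives rinsing and cannot give me a count of live cells. That is a suitable measure for this question. Reading at 530 nm is off the dye's peak near 590 nm, but it lowers both signals proportionally, and absorbances of 0.4 and 0.8 are comfortably within a plate reader's usual linear range.

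Rinsing could also strip away some biofilm. Uneven handling would have to remove twice the share from one strain, day after day, and agreement within about 10% across four days makes that unlikely. If the mutant consistently washes off more readily under the same treatment, that is part of its attachment phenotype.

I would report that deleting tapV reduced attached biofilm by about 50%, measured by crystal violet staining on polystyrene after 24 hours of static growth at 28 °C, with no difference in final culture density. Give the blank-corrected A530 values of 0.4 and 0.8 alongside that figure, with the standard deviation or confidence interval calculated from the four daily mutant-to-parent ratios.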